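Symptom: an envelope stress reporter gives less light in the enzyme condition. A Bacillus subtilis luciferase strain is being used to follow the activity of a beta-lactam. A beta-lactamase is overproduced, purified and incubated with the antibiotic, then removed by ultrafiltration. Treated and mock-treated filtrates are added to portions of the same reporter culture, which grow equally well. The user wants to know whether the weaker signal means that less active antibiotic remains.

Read the decrease as loss of active antibiotic, and estimate what remains from a standard curve of luminescence per OD. Nonspecific dimming is a concern when the reporter cells themselves overproduce an enzyme that consumes the drug's target. That calls for comparing half-maximal doses across drugs with different targets. Here the enzyme acted on the drug and was filtered out, and both samples met identical cells, so the mock comparison is sufficient. Reporter results are mixed across laboratories, so check yours by spiking fresh antibiotic into treated filtrate and confirming that the signal recovers.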